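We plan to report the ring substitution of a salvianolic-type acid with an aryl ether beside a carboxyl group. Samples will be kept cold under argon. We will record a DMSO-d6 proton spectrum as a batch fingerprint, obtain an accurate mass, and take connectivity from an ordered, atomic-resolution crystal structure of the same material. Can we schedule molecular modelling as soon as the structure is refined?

Oxidation is the familiar worry with polyphenols, but cold storage under argon addresses it.

Your modelling depends on knowing which ring positions are occupied, and that can go wrong when an unseen signal is read as an absent hydrogen. Individual NMR lines can broaden away, probably through exchange between molecular states. In these acids, that can make a ring appear too substituted in DMSO-d6, hence the practice of recounting with D2O.

However, the mistake needs a structure deduced from resonances, and yours comes from diffraction. Each substituent is located in the electron density, which has no dependence on solution linewidths. Record the fingerprint as planned, and start modelling once the refinement passes its normal validation.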